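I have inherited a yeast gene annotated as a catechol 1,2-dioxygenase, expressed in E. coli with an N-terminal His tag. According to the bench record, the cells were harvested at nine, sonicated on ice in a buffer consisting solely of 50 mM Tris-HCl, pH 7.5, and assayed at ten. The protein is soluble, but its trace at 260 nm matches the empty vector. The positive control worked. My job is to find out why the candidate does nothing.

A soluble but silent enzyme makes me check how the extract was handled. Roche cOmplete EDTA-free can nearly eliminate the activity of at least one yeast enzyme of this kind, and EDTA, freezing or storage can also produce false negatives. Here the cells went into plain Tris and were assayed within an hour. None of those causes applies, and there is no inhibitor to omit. I will accept the negative for this preparation and troubleshoot normally.

1. I will start with iron loading, since the enzyme needs ferric iron and solubility says little about whether it has any. I will express it in iron-supplemented medium alongside an ordinary culture. If the answer is unclear, I will measure iron in purified, desalted protein.
2. I will make C-terminally tagged and untagged versions, checking on a gel that each is soluble. The present tag could interfere with folding or assembly.
3. I will assay each preparation fresh, using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C. Each run at 260 nm will include the positive control and an identically treated empty-vector extract.
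4. I will subtract the background slope and calculate U/mL as (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in mL.
5. I will try hydroxyquinol and substituted catechols, recording full spectra because their products absorb differently. Each needs an enzyme-free blank to account for spontaneous oxidation.

If iron or a different construct restores catechol cleavage, the annotation stands. Hydroxyquinol turnover would not overturn it by itself, because a true catechol dioxygenase can handle both compounds. I would consider reassignment if a well-loaded protein consistently cleaved another substrate while leaving catechol untouched. If everything stays flat, I will report that no activity was detected under these conditions.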